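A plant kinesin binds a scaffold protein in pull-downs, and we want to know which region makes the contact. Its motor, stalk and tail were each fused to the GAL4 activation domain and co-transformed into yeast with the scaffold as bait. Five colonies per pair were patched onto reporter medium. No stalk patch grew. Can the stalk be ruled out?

Each patch samples one co-transformant, and a real interaction sometimes activates reporters in only 5–20% of them. If a fraction p responds, n colonies all fail with probability (1 − p)^n. At p = 0.05, five fail together 77% of the time, so the stalk remains a candidate. Reducing that risk to 5% requires n ≥ ln(0.05)/ln(0.95), or 59 colonies.

Therefore, patch 100 individually, since pooling hides p. Compare the responding fraction with equally sampled empty-vector controls, and accept an excess that recurs after a fresh transformation. How commonly pairs behave this way is unknown.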